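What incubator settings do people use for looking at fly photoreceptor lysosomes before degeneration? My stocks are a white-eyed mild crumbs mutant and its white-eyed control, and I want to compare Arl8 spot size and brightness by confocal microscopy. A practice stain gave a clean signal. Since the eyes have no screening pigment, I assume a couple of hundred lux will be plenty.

Use 2,100–2,500 lux at the vials for 12 hours daily, with completely dark nights, and dissect on day five. The mutant's larger, brighter spots depend on light, and even controls need bright days to align their Arl8 compartments reliably. Nobody knows the lower limit, but 200 lux could make the genotypes look alike. Dark nights keep this mutant intact through day ten. Before measuring, check for rows in controls and use phalloidin to confirm undamaged mutant rhabdomeres. Any other allele needs its own trial of brightness and duration, because some mutants degenerate even under gentler cycles.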